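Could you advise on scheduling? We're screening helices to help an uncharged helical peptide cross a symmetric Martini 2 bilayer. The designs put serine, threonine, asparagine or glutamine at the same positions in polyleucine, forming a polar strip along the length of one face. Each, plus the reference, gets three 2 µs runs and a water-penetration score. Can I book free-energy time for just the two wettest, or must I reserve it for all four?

Most people would ask about noise, but your replicas will show whether the gaps are resolved. The booking really depends on dropping candidates by an indirect sign, which is risky whenever some can work without producing it. With these helices, polar residues near the midplane can ease crossing by depleting lipid tails while admitting no extra water. Findings vary between labs, so in a depth series you would check with central tail counts and barriers.

That misranking arises when designs place their residues at different depths. Yours all use the same positions, and when only residue type changes in this way, water tracks the barrier closely.

Book for two. Discard any helix that leaves the transmembrane state, count water within 2.5 nm laterally and 2.0 nm of the centre, and send the wettest pair forward.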